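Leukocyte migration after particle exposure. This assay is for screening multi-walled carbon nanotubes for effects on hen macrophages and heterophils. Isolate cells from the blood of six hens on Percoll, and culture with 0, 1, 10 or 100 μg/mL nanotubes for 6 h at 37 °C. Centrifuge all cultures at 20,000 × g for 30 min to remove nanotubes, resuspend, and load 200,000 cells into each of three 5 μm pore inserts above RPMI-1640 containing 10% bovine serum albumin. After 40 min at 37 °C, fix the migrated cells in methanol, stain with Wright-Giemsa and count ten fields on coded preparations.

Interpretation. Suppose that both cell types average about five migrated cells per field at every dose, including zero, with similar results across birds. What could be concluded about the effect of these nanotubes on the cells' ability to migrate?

Your comparison depends on the zero-dose cells being able to migrate, so I'd look first at the spin. Leukocytes are normally pelleted at roughly 200 to 500 × g for five to ten minutes. You are using at least forty times that force for half an hour, which is likely to compact, damage or activate many of them, particularly heterophils. Spinning every group alike doesn't make this cancel. If it disables the controls, there is no migration left for nanotubes to reduce. Nor will it separate the materials, because nanotube aggregates pellet with the cells, so treated cells are also pressed against particles that the controls never meet.

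The counts fit that concern. Assuming a 6.5 mm insert and a high-power field of roughly 0.2 mm², you load about 1,200 cells per field area. Five is roughly 0.4% of the input, which could be background passage. A lower magnification would make the fraction smaller still.

The lower well also has no defined chemoattractant. Albumin may support some movement, but it isn't a dependable stimulus, and 40 minutes is short for macrophages. You therefore can't tell whether the low counts reflect injury or weak stimulation, and agreement between birds is expected in either case.

You couldn't conclude that these nanotubes leave migration unaffected. The likeliest reading is that the assay is at its floor in every group, with the spin as the main suspect, so even strong inhibition would be invisible. Wash at about 300 to 400 × g instead, using a density cushion if free nanotubes must be removed, and load equal numbers of viable cells. Before repeating the doses, show that untreated cells migrate well above medium-only background towards something like zymosan-activated chicken serum, allowing longer for macrophages. Comparing gently and harshly spun cells will show how much the spin contributed.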